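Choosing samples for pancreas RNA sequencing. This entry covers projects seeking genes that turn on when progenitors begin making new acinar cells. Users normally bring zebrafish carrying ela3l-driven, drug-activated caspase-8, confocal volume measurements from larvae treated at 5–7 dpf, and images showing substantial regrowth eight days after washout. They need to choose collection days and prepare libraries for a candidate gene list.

1. Prepare a new cohort with 5 µM AP20187 at 7–9 dpf, after developmental proliferation falls. Earlier treatment leaves a small, rapidly expanding remnant, probably from cells that express the transgene late. Its growth would contaminate your progenitor gene list.
2. If rearing conditions differ, locate the fall with 48-hour EdU labels at successive ages and pilot both sides of it. The standard window is not a proven optimum.
3. Image siblings at 0, 2, 4, 6 and 8 days after washout, each after 48 hours of EdU. Divide treated by age-matched control volume to account for normal growth.
4. Approve libraries using days 2–4, because day 8 hides incomplete ablation. Require virtually no acinar reporter nuclei, almost none with EdU, and lower ela3l and trypsin by qPCR. If dividing survivors are common, start later.
5. Sequence the pause at days 2–4 and the acceleration at days 6–8, with matched controls, to cover both phases.
6. Retain the pancreatic head, where a few ptf1a-positive, ela3l-negative cells persist. Call them candidate progenitors, since lineage tracing has not confirmed their role.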